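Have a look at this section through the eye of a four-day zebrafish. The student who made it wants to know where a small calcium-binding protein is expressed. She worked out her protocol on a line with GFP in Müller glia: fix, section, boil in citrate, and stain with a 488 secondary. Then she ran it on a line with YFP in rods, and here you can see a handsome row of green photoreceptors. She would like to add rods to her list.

What would we see if she had forgotten the antibody? Quite possibly we would see this very same row. You can boil away GFP fluorescence and still have rod YFP shining after identical treatment, right in the 488 channel. Would lithium borohydride rescue her? She cannot count on it, because YFP can survive that too, and so can DsRed. All of that rod signal might come from the transgene.

So she should let green mark the rods and look for her protein in far-red, or stain siblings without the transgene. She can believe the result when rods are labelled there and the labelling goes away without primary. And she needs a no-primary slide from the YFP fish themselves, or she will never see the leftover reporter.

Now, not every lab finds the same thing, and we do not know whether the variant or its abundance is responsible. Test your own line. Image it unstained, treat it, and image again at your staining exposure. You get the channel back only when it matches a treated non-transgenic sibling.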